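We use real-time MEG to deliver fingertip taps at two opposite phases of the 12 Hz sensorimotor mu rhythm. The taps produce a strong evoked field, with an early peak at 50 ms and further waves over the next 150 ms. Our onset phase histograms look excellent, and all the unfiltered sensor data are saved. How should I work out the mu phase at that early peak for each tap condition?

Estimate phase causally, from raw segments that stop at 50 ms. Take each segment's Fourier transform, remove negative frequencies, double positive ones, and multiply by a causal 9 to 15 Hz filter's complex response. Transform back and read the final angle. Given filter lag, this mostly shows where pre-tap mu was headed.

Ordinary zero-phase filtering can make your conditions appear almost aligned by then, probably because later evoked fields bleed backward. Excellent onset histograms do not prevent this, and such merging would not mean the taps were mistimed. Assess their timing at onset.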